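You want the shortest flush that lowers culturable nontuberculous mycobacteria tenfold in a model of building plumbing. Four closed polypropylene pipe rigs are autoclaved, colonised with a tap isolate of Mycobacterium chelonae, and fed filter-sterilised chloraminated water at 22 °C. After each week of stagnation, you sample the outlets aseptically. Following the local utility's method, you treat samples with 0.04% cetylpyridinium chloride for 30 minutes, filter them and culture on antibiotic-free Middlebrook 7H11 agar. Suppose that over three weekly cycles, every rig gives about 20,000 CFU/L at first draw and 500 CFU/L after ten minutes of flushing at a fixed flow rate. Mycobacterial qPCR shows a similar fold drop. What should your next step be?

Going from 20,000 to 500 CFU/L is a fortyfold drop, repeated in every rig over three cycles. Your target is 2,000 CFU/L, so ten minutes appears more than sufficient, but two time points cannot tell you when the count crossed that line.

Before trusting the ratio, I would consider the cetylpyridinium chloride. It can kill some M. chelonae, and your rigs have no competing flora for it to suppress. Losing a constant fraction would cancel out. The danger is that flushed cells, freshly exposed to chloramine, might survive treatment less well than cells from stagnant water, exaggerating the benefit. However, that would lower colony counts without a matching fall in DNA. Your qPCR falls similarly, which points to physical removal, even if the absolute culture counts are low.

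The same agreement argues against chloramine continuing to kill in the sample bottle, or different clumping at the two times, as the main explanation. Other mycobacteria are unlikely to confuse the qPCR in autoclaved rigs fed sterile water. The return to the same first-draw count each week also suggests that repeated flushing is not depleting the biofilm. I see little reason to change methods midway.

What remains unknown is the shape of the decline. I would expect much of it to occur as the stagnant water is displaced, followed by a tail of shedding from the walls, so interpolating between your endpoints could considerably overestimate the time needed.

Run a flushing time course next, keeping the flow, weekly stagnation and culture method unchanged. Sample all four rigs at first draw, 15 and 30 seconds, and one, two, four, six and ten minutes, over three cycles. Count the sampled water toward the flushed volume, and choose the earliest time at which every rig reaches and stays below a tenth of its own first draw. I am confident the reduction is real, and fairly sure a shorter flush will suffice.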